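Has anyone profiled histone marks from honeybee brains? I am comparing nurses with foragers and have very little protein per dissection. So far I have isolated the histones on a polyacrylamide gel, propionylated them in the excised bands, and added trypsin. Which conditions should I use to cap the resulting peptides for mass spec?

Extract without formic acid and bring the peptides to 10 µl, buffered at pH 8.5. In a hood, add 3 µl of freshly prepared 5% (v/v) phenyl isocyanate in acetonitrile, then give them 90 minutes at 37 °C. Borrowing the solution recipe (1%, 60 minutes) leaves gel-derived peptides partly uncapped, which splits their signal and can obscure rare marks. A longer wait alone may not cure that. Support for these settings is limited to one lab, so test a spare band, searching with the cap as variable to reveal what stayed unlabeled.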